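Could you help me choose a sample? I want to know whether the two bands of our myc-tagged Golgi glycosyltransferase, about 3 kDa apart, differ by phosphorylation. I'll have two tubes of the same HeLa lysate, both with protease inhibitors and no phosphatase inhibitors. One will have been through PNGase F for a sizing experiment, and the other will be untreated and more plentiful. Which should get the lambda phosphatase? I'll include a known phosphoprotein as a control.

Your tubes differ in whether a second, much larger modification is still sitting on the molecule you want to test. When it is, a negative result becomes hard to read. The large group might conceal a slight change in migration, or it might, along with the protein's folding, cover the small group you are trying to remove.

In your untreated tube, any N-glycans could act in that way toward phosphate. If both bands stayed put, you might drop a correct idea and start hunting for a cleavage site. Your control would encourage the mistake, since it can shift perfectly well while your protein does not.

Use the PNGase F tube for the deciding test. An N-glycoprotein doublet that withstands either enzyme alone can become a single band after both. The evidence for this is narrow and the mechanism uncertain, but the check costs very little.

Make sure the SDS from denaturation has been countered with nonionic detergent, then halve that tube. Give both halves phosphatase buffer and manganese, and only one the enzyme. If you can, take the other lysate through identical denaturation and incubations to supply mock and phosphatase-only lanes. Run everything together on a gel that resolves the smaller forms. Phosphorylation is the likely explanation if the deglycosylated pair merges on adding phosphatase, with about the same total signal.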